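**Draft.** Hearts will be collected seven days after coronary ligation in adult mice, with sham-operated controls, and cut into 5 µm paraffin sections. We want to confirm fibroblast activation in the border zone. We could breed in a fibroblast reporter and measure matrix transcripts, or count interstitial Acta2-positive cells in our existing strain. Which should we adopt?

**Comments.** Naming cells by one marker goes wrong when it is exported to a setting where different cells express it. In resected zebrafish hearts, fibroblasts activate without detectably inducing acta2, and the extra Acta2-positive cells under metalloproteinase inhibition lack a fibroblast reporter. Counts there cannot be read as activation.

These, however, are injured adult mammalian hearts, where fibroblast induction of Acta2 is well established. Use the existing strain.

1. Stain infarcted and sham sections together for Acta2 and nuclei.
2. Exclude vessel walls as usual.
3. Count positive interstitial cells per area in the border zone and matching sham regions.
4. Report an increase as fibroblast activation.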